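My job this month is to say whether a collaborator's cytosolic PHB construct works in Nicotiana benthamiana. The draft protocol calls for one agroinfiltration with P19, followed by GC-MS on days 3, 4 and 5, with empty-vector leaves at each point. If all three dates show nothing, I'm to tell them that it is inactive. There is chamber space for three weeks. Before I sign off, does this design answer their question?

Three dates look thorough, but all of them fall within the window where a functioning cytosolic PHB pathway can read blank. They bracket peak reporter expression, and a stable product can peak later than the enzymes that make it. The early blank isn't strongly documented, yet it means three negatives wouldn't justify the word "inactive".

I'll keep day 5 and reassign the other plants to day 13. Most will have the same leaves re-infiltrated on day 5 with an unchanged mixture, since that combination gives quantifiable PHB. I can't say whether it works through time alone or through what the second infiltration adds. A few plants left with one infiltration will show whether I can skip the repeat next time.

The empty-vector leaves must get matching treatment, and I'll watch for tissue death that would force an earlier cut. I also want a leaf sample spiked with PHB, in case every trace is flat.

I'm revising the protocol. A clear positive on day 5 can go straight to the collaborator, but a negative waits for day 13.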